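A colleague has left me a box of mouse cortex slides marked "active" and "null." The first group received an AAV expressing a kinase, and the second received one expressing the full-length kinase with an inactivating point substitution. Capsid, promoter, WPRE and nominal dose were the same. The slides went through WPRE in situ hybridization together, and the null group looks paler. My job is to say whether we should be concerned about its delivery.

My first question is what this null actually makes. A vector with no open reading frame can look pale and punctate despite good delivery, probably because its RNA is held in the nucleus or broken down sooner. Density would be an unfair comparison in that case. This one, though, is translated into a full-length protein, and its message is almost identical to the active version. I have no such reason to excuse the pale slides.

I will run the standard intensity analysis. After coding the slides, I will photograph equivalent cortical regions under constant illumination, subtract tissue background, and calculate a mean optical density for each mouse. Then I will estimate the group difference and its uncertainty, noting injection placement as I go.

If the null group really is lower, I will treat underdelivery as a serious possibility. I will ask for both stocks to be titered together by droplet digital PCR, and review the dilution and surgery records. Until that is settled, I will not describe the groups as equally transduced.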